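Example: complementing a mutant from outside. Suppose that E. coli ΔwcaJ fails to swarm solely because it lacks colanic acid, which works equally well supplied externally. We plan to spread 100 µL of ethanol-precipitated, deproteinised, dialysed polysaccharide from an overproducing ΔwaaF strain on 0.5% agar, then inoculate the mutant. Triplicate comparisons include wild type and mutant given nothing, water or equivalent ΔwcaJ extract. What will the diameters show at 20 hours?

The first consideration is whether enough polymer stays where the cells need it. At an assumed 1 mg/mL, 100 µL supplies roughly 1.5 µg per square centimetre of a 90 mm plate. The water, a film about 16 µm deep, soon enters the agar, whereas very large colanic acid chains penetrate slowly and remain concentrated near the surface. The cells are not expected to consume them, and the advancing edge continually meets fresh coating. A dilute preparation could limit rescue, but an overproducer makes that less likely.

Lipopolysaccharide can survive precipitation, deproteinisation and dialysis, and might aid wetting. To mislead, it would have to drive substantial spreading by itself. The ΔwcaJ extract tests this reasonably well, although ΔwaaF sheds a shorter form, possibly in greater amounts. Since the stated defect is solely missing colanic acid, contamination is unlikely to dominate.

At 20 hours, the mutant given ΔwaaF polysaccharide should therefore form a clearly larger swarm, approaching wild-type diameter if the dose is sufficient. Mutant given nothing, water or ΔwcaJ extract should remain near the inoculation spot, while wild type should swarm under all treatments.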